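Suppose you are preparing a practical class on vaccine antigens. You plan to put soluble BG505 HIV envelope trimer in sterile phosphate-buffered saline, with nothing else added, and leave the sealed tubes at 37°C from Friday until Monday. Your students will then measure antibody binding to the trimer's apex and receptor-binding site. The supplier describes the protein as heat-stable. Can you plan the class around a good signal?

You can, and I want you to see which fact lets you say so. Three days at 37°C is enough to erase detectable binding at both of those sites when BG505 is mixed with the adjuvant Adjuplex at about 20% by volume. A high melting temperature gives no warning of that loss. With such a mixture, you would have to examine the actual formulation using antibodies and a native gel, and you would cross-link the protein with glutaraldehyde to make it last.

Now read the contents of our tubes again. They hold protein and saline. The adjuvant is what causes the loss, and we have none. Whether it acts by breaking the protein down or by aggregating it is an open question, but neither explanation gives it any way to affect a tube it isn't in.

BG505 in plain saline keeps nearly all its binding for a full week at 37°C, and our weekend is less than half of that. So put the untreated protein in the incubator on Friday, and run your class on Monday.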